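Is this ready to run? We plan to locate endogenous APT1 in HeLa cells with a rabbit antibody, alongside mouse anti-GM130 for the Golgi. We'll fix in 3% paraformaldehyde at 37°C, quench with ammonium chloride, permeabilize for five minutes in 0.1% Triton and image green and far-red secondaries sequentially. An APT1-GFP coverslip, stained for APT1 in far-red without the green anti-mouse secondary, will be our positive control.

Most people would ask about bleed-through, but sequential imaging of such distant dyes deals with that.

My concern is that one antibody has to find a native protein in a crosslinked cell, while the control offers it a great excess. If most binding sites are obstructed, the excess still stains and ordinary amounts disappear. Even tight binding is no protection: the immune receptor Siglec-1 is undercounted by a high-affinity antibody until the sugars it holds on its own cell are removed.

APT1's epitope is probably obstructed after fixation too. Your control could glow while the real samples stay dark, and you'd blame low expression. The control may also point to the wrong place, since its Golgi and plasma membrane pattern seems to be imposed by GFP.

So amend the plan first. Endogenous APT1 that Triton leaves undetectable can show up, mainly in mitochondria, after denaturing retrieval. After quenching, put a second set of coverslips in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes instead of Triton. Heat at 95°C for 5 minutes, cool, wash three times and block overnight. Findings vary from lab to lab, so include knockout cells under both treatments and add a TOM20 co-stain for mitochondria. Adopt whichever treatment gives staining that the knockout loses.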